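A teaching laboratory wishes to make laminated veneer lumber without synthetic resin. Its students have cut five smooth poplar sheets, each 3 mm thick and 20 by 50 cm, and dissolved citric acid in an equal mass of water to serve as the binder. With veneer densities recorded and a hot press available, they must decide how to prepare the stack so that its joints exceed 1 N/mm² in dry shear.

Apply the acid to just one surface of each joint, leaving its partner untreated. Although many glues benefit from double spreading, poplar joints with two equally acid-coated surfaces are prone to severe delamination.

At 134 g/m², the four lower sheets each receive 13.4 g of solution on their upper sides. Dry them, stack them treated side up beneath the untouched fifth, and hot-press at 180 °C, stepping up to 3 MPa and back down.

Whether dose or placement causes the failure remains unsettled. Comparing one full coat, two half coats and two full coats would distinguish them.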